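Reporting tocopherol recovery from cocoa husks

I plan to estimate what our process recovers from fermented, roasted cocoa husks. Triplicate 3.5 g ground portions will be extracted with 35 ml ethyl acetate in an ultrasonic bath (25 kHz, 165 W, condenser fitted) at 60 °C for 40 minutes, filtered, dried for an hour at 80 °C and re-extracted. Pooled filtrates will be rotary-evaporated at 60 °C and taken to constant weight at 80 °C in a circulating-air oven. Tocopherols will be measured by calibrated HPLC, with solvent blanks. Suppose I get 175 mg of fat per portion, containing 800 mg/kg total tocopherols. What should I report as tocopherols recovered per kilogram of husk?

Let's do the arithmetic first. We get 175 mg of fat from 3.5 g, which is 50 g per kilogram of husk. At 800 mg/kg of fat, that gives 40 mg of tocopherols per kilogram of husk.

Now, extracting and drying to constant weight is an approach built for oilseeds, where the extract is abundant, nearly all triglyceride and fairly stable in mass. Husk is lean, and ethyl acetate also picks up some theobromine and phenolics, so our fat may be impure. Does that matter? If we assay a representative sample of the same residue that we weighed, the extra mass raises the yield and lowers the concentration by the same factor. We still have 0.14 mg of tocopherols per portion.

Oven drying also assumes that what we care about tolerates hot air. Tocopherols can oxidise during sonication, while the husk dries between extractions, and especially in a thin film at 80 °C. Cocoa fat is fairly saturated, which limits this, but we cannot assume the loss is negligible. It would matter if we were claiming the husk's original content. Here we are asking what the process recovers, and we measure after those steps, so any loss is already counted. Calibrated HPLC separates intact tocopherols from their oxidation products.

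We should report about 40 mg of total tocopherols recovered per kilogram of husk, on the basis weighed, alongside the 5% crude extract yield and the process conditions. The husk's original content may be higher.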